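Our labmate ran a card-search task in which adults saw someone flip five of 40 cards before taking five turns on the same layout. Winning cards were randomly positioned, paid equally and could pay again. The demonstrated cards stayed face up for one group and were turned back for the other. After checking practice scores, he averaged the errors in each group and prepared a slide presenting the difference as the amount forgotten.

Most people would start with those averages, but turning cards back can make a few adults replay the whole demonstration, losing cards included, despite good practice and comprehension scores. They inflate errors while remembering every position.

Before presenting, he should find everyone who matched all five cards on at least half the rounds containing a demonstrated loser. The slide should show their proportion per group and, descriptively, the error gap with and without them. If the gap mostly goes, he should report concentrated copying and leave its cause open.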